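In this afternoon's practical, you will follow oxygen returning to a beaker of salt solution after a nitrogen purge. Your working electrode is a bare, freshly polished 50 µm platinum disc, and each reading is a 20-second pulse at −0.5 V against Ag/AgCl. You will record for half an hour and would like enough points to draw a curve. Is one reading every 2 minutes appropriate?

Go ahead with 2-minute readings, which give oxygen ample time to diffuse back to so small a disc. Pulse count becomes a constraint when platinum sits under thick pHEMA and is pulsed hundreds of times over many hours, because the current can then climb without any extra oxygen. Your disc is uncoated and will receive only about fifteen pulses, so the usual replenishment rule is sufficient. Calibrate with the same timing, average the end of each pulse, and read the growing current magnitude as oxygen returning to the beaker.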